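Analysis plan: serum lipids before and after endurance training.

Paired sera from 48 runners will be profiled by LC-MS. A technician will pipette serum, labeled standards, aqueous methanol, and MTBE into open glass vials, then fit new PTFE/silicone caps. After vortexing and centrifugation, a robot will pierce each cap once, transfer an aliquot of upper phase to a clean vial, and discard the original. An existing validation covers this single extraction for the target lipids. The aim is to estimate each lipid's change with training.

**Consumables.** The PTFE/silicone caps and existing needle will be retained. Such caps contaminate extracts when repeated piercing fractures the facing and MTBE is then vortexed against the exposed silicone. Under those conditions, plain PTFE discs and a conical side-port needle would be appropriate. Here, all mixing ends before the only puncture, so the solvent washes only intact PTFE. Changing closures would address an exposure that this procedure does not create.

**Batch design.** Both samples from each runner will be assigned to the same batch, in random order. Every batch will include a process blank and aliquots of pooled serum, handled exactly like the study samples.

**Preparation.** The technician will use the validated volumes and mixing times, with standards added before the solvents. Centrifuged vials will remain upright and cool until sampled. The robot will draw from well above the interface. Aliquots will be dried, redissolved in injection solvent, and placed in ordinary autosampler vials.

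**Acquisition.** A pooled control will be injected after every ten samples. A solvent blank will follow the highest calibrator to monitor carryover.

**Quality review.** Each lipid's peak area will be divided by that of its class-matched internal standard. Lipids will be retained if their mean sample signal is at least five times the process blank and their coefficient of variation in pooled controls is below 20%. Samples with failed internal standards will be prepared again in fresh vials. These decisions will be made before the time points are unmasked.

**Statistics.** For each runner and lipid, the change will be calculated as log2(after/before). Mean changes will be assessed with paired t-tests on the log values and reported as fold changes with 95% confidence intervals. The Benjamini–Hochberg procedure will control the false discovery rate at 5%.

**Amendments.** The closure choice will be reviewed if any later revision introduces vortexing after a cap has been pierced.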